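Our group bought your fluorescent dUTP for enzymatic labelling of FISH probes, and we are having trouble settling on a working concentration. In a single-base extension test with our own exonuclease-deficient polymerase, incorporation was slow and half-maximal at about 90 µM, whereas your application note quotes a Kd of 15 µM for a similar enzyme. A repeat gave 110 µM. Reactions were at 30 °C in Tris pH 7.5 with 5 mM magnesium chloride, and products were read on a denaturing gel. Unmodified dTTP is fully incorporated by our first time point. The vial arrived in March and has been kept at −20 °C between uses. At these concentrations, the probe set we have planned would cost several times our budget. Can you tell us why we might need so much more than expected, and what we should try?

The likeliest reason is that your polymerase accepts the bulky dye less readily than the enzyme in our note. Even related polymerases can differ this much, and your 90 and 110 µM results agree well. Fast dTTP incorporation shows that your enzyme is active.

Fortunately, FISH labelling does not require saturation, since only a few bases per hundred need a dye. Try nick translation with DNA polymerase I and DNase I, using 1 µg DNA, 20 µM labelled dUTP, 30 µM dTTP and 50 µM of each other dNTP in 25 to 50 µL. Incubate at 15 °C for about 90 minutes, aiming for fragments of 200 to 500 bases. If template is scarce, try random priming with exonuclease-deficient Klenow at 37 °C.

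Compare 10, 20 and 40 µM labelled dUTP on one probe, purify it, and choose the lowest concentration that hybridises brightly. If labelling is weak, reduce dTTP first, because it competes with the analogue.

Less likely, the stock has deteriorated through repeated thawing. Dye absorbance will check concentration but will miss triphosphate hydrolysis, so the better test is extension with the note's enzyme and conditions. If that also needs about 100 µM, please send us the lot number and gel so we can investigate. Meanwhile, store small aliquots protected from light.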